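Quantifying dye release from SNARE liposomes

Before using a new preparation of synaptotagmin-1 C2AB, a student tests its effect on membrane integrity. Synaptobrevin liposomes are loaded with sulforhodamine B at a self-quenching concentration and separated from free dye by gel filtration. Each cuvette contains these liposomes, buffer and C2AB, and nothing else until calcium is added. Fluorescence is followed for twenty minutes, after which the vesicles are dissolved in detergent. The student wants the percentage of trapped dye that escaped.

Normalize the trace to the detergent value in the ordinary way. C2AB does call for extra care in fusion assays between two different liposome populations, where lipid and content amplitudes can change greatly according to which partner carries which probes. Those assays need matched reactions in both labeling orientations.

This cuvette holds only one population. There is no partner to receive the label instead, and no second content probe whose ratio could vary. Even if two of these vesicles merged without leaking, their dye would remain concentrated and quenched. A rise in fluorescence can therefore be read as release, using the following procedure.

1. Choose a liposome concentration at which the fully released dye lies within the linear range of the fluorimeter. Confirm this with a dilution series of solubilized vesicles.
2. Record the intensity of the liposomes before adding protein, and call it Fᵢ. It should be low and stable. A high value may mean that free dye remains and the gel filtration should be repeated.
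3. Add C2AB, watch for any calcium-independent change, and then add calcium. Record F(t) at constant temperature for the full twenty minutes.
4. Add enough detergent to dissolve all the vesicles, and record the steady maximum, Fmax. Correct every intensity for the volumes added.
5. Calculate percentage release as 100 × [F(t) − Fᵢ]/(Fmax − Fᵢ).
6. Run parallel samples with buffer alone, calcium alone and C2AB alone. Keep the internal and external solutions osmotically matched, since an imbalance can itself cause leakage. Subtract the buffer-only release to obtain the effect of each addition.
7. Repeat with independently prepared liposomes, and report the mean and spread.

The result is an estimate for the population as a whole. It does not distinguish a few vesicles emptying completely from many losing a little, and partial emptying can make the conversion approximate. For checking whether this protein preparation damages these membranes, the usual calculation is sufficient.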